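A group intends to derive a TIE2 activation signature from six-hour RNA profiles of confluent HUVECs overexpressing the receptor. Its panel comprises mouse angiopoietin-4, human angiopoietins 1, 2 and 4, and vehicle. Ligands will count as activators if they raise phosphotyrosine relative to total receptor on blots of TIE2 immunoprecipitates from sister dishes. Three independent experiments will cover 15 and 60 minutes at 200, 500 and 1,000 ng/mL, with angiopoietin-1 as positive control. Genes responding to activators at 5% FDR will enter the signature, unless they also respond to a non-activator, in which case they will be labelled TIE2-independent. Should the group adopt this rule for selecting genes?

At roughly 70 kDa per subunit, 200 to 1,000 ng/mL is about 3 to 14 nM, around or above the low nanomolar affinities I would expect for TIE2. Too little ligand is therefore unlikely to be the problem. Readings at 15 and 60 minutes should catch phosphorylation, and dividing by total receptor handles uneven immunoprecipitation.

The quantity in excess is the receptor. Angiopoietin-1 and human angiopoietin-4 are agonists. Angiopoietin-2 is a partial agonist, and abundant TIE2 favours its activity, especially at these doses. Mouse angiopoietin-4 may be weaker on human cells, but it is also a TIE2 ligand, and I cannot count on it staying silent under overexpression. All four could well qualify as activators. The exclusion step would then remove nothing, and genes driven through other routes, such as integrins, would enter the signature untested. Vehicle cannot fill the gap, because it is the baseline against which responses are defined.

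Would a negative blot rescue the rule? Overexpression tends to raise basal phosphorylation, so a real increase of perhaps 20% could disappear in the scatter of three blots. That same increase, amplified through kinase cascades over six hours, could still change transcription. The most sensitive TIE2 targets would then be labelled TIE2-independent. A 5% FDR protects against neither outcome, since the expression changes would be real and only their attribution wrong.

More doses or replicates would sharpen the ranking of the ligands, but dependence on TIE2 needs a comparison in which the receptor itself is taken away.

The group should not adopt the rule as written. I would keep the panel and repeat the six-hour profiles, including vehicle, at one effective dose in control cells and cells with both endogenous and introduced TIE2 depleted. Because even 90% knockdown of a tenfold excess leaves a normal amount, they should confirm that angiopoietin-1 no longer produces phosphorylated TIE2, and move to a knockout if it does. Genes should enter the signature when their ligand response is significantly reduced by loss of the receptor.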